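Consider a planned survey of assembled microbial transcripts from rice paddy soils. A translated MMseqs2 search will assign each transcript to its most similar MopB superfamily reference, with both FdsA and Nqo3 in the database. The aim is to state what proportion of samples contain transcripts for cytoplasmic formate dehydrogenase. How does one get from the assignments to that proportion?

An alignment score sums over many positions without requiring any particular residue. Formate dehydrogenase does require one, a metal-binding cysteine or selenocysteine. It follows that even high scorers need a separate test. Limited evidence from BLASTX searches of prokaryotic genomes shows that apparent Nqo3 subunits can be miscounted as this enzyme, which makes it a risk here. Therefore, translate and align every hit, set aside those incomplete from the N-terminal cluster to the ligand, and read that position, treating in-frame UGA as candidate selenocysteine. Report samples with a passing transcript divided by samples searched.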